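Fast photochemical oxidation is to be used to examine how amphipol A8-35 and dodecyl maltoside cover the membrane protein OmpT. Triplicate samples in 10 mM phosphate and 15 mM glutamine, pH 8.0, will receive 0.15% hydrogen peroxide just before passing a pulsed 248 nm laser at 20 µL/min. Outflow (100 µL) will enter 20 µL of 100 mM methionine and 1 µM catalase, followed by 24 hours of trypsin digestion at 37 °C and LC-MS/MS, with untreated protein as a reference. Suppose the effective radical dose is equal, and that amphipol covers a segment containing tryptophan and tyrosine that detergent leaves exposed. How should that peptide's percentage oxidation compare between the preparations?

Consider what an OmpT molecule goes through. It first sits in roughly 45 mM peroxide for the few minutes needed to flow 100 µL. That could oxidise some methionine, and your untreated reference wouldn't reveal it. However, peroxide alone reacts very slowly with tryptophan and tyrosine, and this sturdy barrel should stay folded.

At the laser, it meets hydroxyl radicals for about a microsecond, too briefly for the amphipol to move away wholesale. Exposed aromatic rings react readily, while covered ones are shielded by polymer that also intercepts radicals. The protein then lands in about 17 mM methionine, with enough catalase to clear the peroxide quickly.

During the day in trypsin, it may pick up a little air oxidation, but its existing covalent marks persist. To erase the contrast, this background would have to rival the laser labelling of two highly reactive residues, which is unlikely after quenching. A peroxide-only sample would measure it, which is most useful if the peptide also contains methionine.

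You should see a lower percentage oxidation for that peptide in A8-35 than in dodecyl maltoside, with the difference concentrated on tryptophan and tyrosine. It probably won't reach zero, because coverage is dynamic and other residues can still react.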